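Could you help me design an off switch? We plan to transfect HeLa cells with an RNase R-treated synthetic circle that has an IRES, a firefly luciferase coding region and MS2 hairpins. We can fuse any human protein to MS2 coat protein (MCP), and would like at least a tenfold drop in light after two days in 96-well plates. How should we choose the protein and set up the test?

Notice that you are choosing something to be held against a target, and that the obvious way to shortlist is by what each candidate normally acts on. That is a poor guide for tethered proteins. Their effect need not come from their own active sites, and probably owes much to the partners they attract.

Here, such a shortlist would exclude everything that works on caps and tails, and leave you with a recognised circle-decay factor such as YTHDF2. That takes only about 40% off a plasmid-derived circle. The format differs from yours, but you would risk building a weak switch while passing over strong ones.

Start with MCP fusions of CNOT7 and DCP1A. Despite their jobs in deadenylation and decapping, each can lower synthetic-circle output by over 90%. Keep to those exact proteins, since catalysis is no guide: inactive CNOT7 still represses, and DCP2, which actually removes caps, doesn't in plasmid assays.

Seed 20,000 cells per well the day before. Transfect 75 ng of capped, tailed effector mRNA, 12.5 ng of your circle and 12.5 ng of a hairpin-free Renilla circle. At 48 hours, divide firefly/Renilla by the same ratio with Flag-MCP. Look for 0.1 or less, which needs confirming with your IRES and hairpin position.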